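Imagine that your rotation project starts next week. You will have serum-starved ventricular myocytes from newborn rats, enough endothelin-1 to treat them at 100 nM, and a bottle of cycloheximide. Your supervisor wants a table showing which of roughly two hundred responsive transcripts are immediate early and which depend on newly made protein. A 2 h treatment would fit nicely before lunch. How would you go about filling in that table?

A quick table from that one harvest would call some transcripts immediate early when their induction does not resist the drug from the start. In these myocytes, cycloheximide takes away 20–80% of the induction of certain transcripts at 1 h. Look at 2 h and you see no clear difference. Other transcripts stay inhibited, so your experiment would appear to have worked perfectly well.

Why do some catch up? Cycloheximide can activate JNK and p38, so perhaps its own signaling lifts transcripts that really need new protein. Or perhaps they are immediate early and the drug's side effects hold them back. An earlier sample shows you the discrepancy in both cases.

So begin with a time course of endothelin-1 alone, and pick out the induced transcripts. Then set up four dishes: nothing added, endothelin-1, cycloheximide, and the two together. Use 20 μM cycloheximide, added 10 minutes before the stimulus. Now comes the step that matters most. Make one full set for 1 h and another for 2 h. You still need the later set, because some transcripts do not rise until then. Repeat the whole thing to get three independent replicates.

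When the numbers arrive, start with the drug-only dish. If it induces a transcript more than twice as strongly as endothelin-1 does, write immediate early, because that RNA rises without new protein.

For everything else, ask what fraction of the induction the drug removes. If endothelin-1 adds ten units above baseline, and adds only five with the drug present, that is 50% inhibition. Our working cutoffs are under 20% throughout induction for immediate early, 20–80% for probable second phase, and over 80%, with no drug-only effect, for second phase.

Book both harvests, then. When a transcript is halved at 1 h and normal at 2 h, enter it as probable second phase.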